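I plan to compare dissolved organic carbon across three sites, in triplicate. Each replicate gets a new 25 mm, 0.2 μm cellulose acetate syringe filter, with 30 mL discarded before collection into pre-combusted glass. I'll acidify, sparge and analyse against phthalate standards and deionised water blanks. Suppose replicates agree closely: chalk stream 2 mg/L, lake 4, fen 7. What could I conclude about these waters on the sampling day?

I could conclude that, at those points on that day, dissolved organic carbon was highest in the fen at 7 mg/L, intermediate in the lake at 4 and lowest in the chalk stream at 2.

Cellulose acetate can leach carbon, but most comes off in the first few millilitres, and 30 mL is a generous rinse for a 25 mm filter. Any remainder should be roughly a tenth of a milligram per litre or less, and similar across sites, so it could not create gaps of 2–3 mg/L. Acidifying and sparging removes the chalk stream's bicarbonate. With closely agreeing replicates, the fen held about 3.5 times the stream's concentration, and the lake twice.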